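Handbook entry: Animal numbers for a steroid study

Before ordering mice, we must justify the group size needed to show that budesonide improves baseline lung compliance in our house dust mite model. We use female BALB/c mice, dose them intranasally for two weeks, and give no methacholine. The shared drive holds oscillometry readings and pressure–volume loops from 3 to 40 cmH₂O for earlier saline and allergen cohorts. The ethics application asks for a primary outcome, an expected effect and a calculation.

1. Choose full-range compliance (C) from degassed lungs as the outcome. Allergen lowers it by roughly 35%, whereas the archived maneuvers register only about 3–6%, leaving a drug almost nothing to restore.
2. Pilot saline against allergen one to three days after dosing ends, because the deficit roughly halves by day ten.
3. Give deeply anesthetized mice pure oxygen for about five minutes, then occlude the airway for five more. Absorption empties the lungs, giving them a common starting volume. This is terminal, so take other readings beforehand.
4. Inflate slowly to 40 cmH₂O and deflate to −10. Compute C = ΔV/ΔP on deflation over a fixed window near 3–7 cmH₂O, where the curve is straight. Check for leaks and leftover gas, which distort volumes.
5. Calculate n ≈ 16[SD/(fΔ)]² per group for 80% power, using the pilot's deficit Δ, its standard deviation SD, and the fraction f you expect to reverse. Half reversal takes four times as many mice as complete reversal. Try several values of f, since the percentages above describe untreated animals from one laboratory.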